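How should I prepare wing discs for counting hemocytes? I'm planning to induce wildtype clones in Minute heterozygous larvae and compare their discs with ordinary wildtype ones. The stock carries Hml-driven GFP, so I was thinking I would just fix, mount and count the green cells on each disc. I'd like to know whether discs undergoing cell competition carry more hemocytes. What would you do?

Run a wash series first, counting both genotypes after zero, four and ten gentle 10-minute washes. Unwashed counts vary widely. Three or four washes clear most hemocytes from wildtype discs and leave more on competing ones, probably because those cells grip harder, but further washing depletes competing discs too. Results differ between labs, so see whether your competing-to-control ratio rises before skipping washes or believing a negative. Then keep fixation and washing constant. Retention doesn't directly measure recruitment in life, so report unwashed counts next to washed ones.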